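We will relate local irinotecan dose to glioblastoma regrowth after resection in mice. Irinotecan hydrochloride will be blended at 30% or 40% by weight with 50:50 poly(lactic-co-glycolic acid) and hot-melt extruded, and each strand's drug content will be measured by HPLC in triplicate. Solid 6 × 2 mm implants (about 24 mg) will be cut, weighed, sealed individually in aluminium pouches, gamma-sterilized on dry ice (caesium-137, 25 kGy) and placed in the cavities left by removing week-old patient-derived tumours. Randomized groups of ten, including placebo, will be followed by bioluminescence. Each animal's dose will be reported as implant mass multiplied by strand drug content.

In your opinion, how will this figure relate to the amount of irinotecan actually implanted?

Your drug assay comes before sterilization, so the main question is whether irradiation destroys an appreciable amount afterwards. A 24 mg implant nominally holds 7.2 or 9.6 mg of drug, roughly 11–15 µmol. At 25 kGy it absorbs 0.6 J. Typical radiolytic yields of roughly 0.1–1 µmol per joule give 0.06–0.6 µmol of chemical damage. Even if all of that fell on irinotecan, the loss would be only about 0.5–5%. Much of it will fall on the polymer, and a cold, dry solid restricts the chain reactions needed for larger losses. I would expect around a percent or two at most, against a 33% difference between your doses. PLGA chain scission may speed release, but it does not change the amount implanted.

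Extrusion could degrade the drug or distribute it unevenly. However, your HPLC measurement follows that step, so it already accounts for thermal loss, provided degradants are resolved. At these high loadings, melt-mixed pieces should vary by only a few percent, which you can see by taking the triplicates from different positions along the strand.

The other consideration is whether the whole weighed piece goes in. A rod 6 mm long and 2 mm wide occupies about 19 µL, consistent with your mass but large for a mouse resection cavity, at roughly 4% of brain volume. Trimming 1 mm would remove about 17% of the dose, so any piece shortened at surgery needs its weight corrected.

I expect implant mass multiplied by strand content to match the amount implanted to within a few percent, with at most a slight overestimate from irradiation. State whether you are reporting the hydrochloride, its trihydrate or the free base, and describe the figure as the implanted dose, since tissue exposure also depends on release and clearance.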